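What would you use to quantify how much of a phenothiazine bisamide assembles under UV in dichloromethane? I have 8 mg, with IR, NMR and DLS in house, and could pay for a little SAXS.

I'd pay for SAXS to anchor the number, after using DLS to choose conditions. UV in dichloromethane can generate phenothiazine radical cations and chloride. Radicals broaden NMR signals, while oxidation and chloride binding reduce the free N–H band, so both methods can report assembly where there is none.

- Start with about 2 mg at 1 to 2 mM, filtered before irradiation. Run DLS against exposure time in a sealed cell, alongside a dark control. This shows growth but cannot give a mass fraction, and a coloured sample may absorb the laser.
- Reserve 3 mg for SAXS on dark and irradiated samples at matched concentration and dose, plus a solvent blank. Absolute intensity gives an estimated assembled fraction if you can establish the cross-section and contrast. Dichloromethane absorbs copper radiation strongly, so ask for a molybdenum source or high-energy synchrotron beam, and a test shot first.
- Use 2 mg for IR in a sealed 1 mm CaF₂ cell, including a dark sample with tetrabutylammonium chloride. IR can become your routine assay if it tracks SAXS and you can distinguish the chloride response.

If SAXS is too weak, fall back on monomer NMR integrals in CD₂Cl₂ against an internal standard. Treat signal loss as assembly only if UV-vis or EPR shows no radical and you have excluded photoproducts such as the sulfoxide.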